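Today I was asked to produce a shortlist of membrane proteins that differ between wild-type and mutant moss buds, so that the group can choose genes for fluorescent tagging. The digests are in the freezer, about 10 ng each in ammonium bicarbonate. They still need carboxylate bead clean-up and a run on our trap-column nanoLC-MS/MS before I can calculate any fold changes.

My shortlist depends on hydrophobic peptides surviving clean-up, so I need a carrier. SDS tempts me, but although 250 ng samples tolerate 5%, mine would lose roughly three quarters of their identifications at 1%.

I will instead add polyethylene glycol before the beads, using equal parts PEG 200, 400, 600, 3000, 4000 and 8000 at 0.01–0.1% total. With our trap, that can more than cancel the losses. Since the evidence is modest, I will first check both doses and no additive against unprocessed spare digest, in triplicate.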